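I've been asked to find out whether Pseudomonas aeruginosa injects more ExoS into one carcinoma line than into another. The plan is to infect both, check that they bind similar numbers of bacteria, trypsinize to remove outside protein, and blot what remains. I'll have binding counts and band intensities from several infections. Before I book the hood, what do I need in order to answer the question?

I need to know where the bacteria are. In the rat lines MTC and MTLn3, binding is about equal, yet uptake and trypsin-protected ExoS both differ several-fold. Mine could behave similarly, so I'll call my band protected, cell-associated effector.

I'll infect chamber slides alongside the blot, label external bacteria with anti-lipopolysaccharide antibody, then fix, permeabilize and label all bacteria in a second color. Those with only the second color are internal. In unpermeabilized controls, every labeled bacterium should show both. I'll score about 150 cells per condition, over several infections, for each strain.

Is this sure to settle it? No. The stain is workable, but it locates bacteria without tracing their ExoS. If the stronger band goes with more internal bacteria, even a few, the blot is ambiguous, and dividing by uptake won't rescue it. Similar counts argue against uptake without proving injection, since internal bacteria might secrete differently in each line.

I'll claim surface injection only if both lines are essentially free of internal bacteria and match in binding and viability. Otherwise I'll report both measurements and leave the route open.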